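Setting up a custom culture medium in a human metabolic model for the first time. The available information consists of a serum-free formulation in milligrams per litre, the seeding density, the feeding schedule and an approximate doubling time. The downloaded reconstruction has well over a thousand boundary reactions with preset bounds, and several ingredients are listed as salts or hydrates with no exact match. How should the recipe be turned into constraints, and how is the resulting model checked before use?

Turn each ingredient into a maximum uptake rate:

- Divide mg/L by the listed salt or hydrate's molecular weight to get mM. Map to the parent compound and ions, allowing for stoichiometry and summing duplicates.
- Divide mmol per feed by average culture dry mass and hours between feeds. Estimate mass from seeding density and doubling time, initially assuming 300 to 500 pg per cell.
- Close all preset uptake, including sinks, leaving secretion open. Enter your rates as negative lower bounds, and allow oxygen, water and protons.

Check that growth can reach ln(2) divided by doubling time in hours, and that no ATP is made with all uptakes closed. If growth is zero, test each biomass precursor with a temporary demand, starting with lipids. If your model is Recon3D 3.01 and phospholipids fail, its generic acyl groups lack a synthesis route, so pool real acyl-CoAs into Rtotal-CoA and make that interconvertible with Rtotal2-CoA and Rtotal3-CoA. Excessive growth is common, and measured glucose, glutamine and lactate rates help constrain it.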